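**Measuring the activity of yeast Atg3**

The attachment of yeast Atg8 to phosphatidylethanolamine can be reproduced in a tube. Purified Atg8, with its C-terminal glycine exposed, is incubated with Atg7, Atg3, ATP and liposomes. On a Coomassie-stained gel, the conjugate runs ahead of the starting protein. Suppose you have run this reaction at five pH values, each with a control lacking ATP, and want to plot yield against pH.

The faster band may overstate yield. Atg7 uses ATP to make soluble AMPylated Atg8, and the equivalent LC3B intermediate can migrate with the lipid conjugate. Test whether yeast Atg8 does likewise by omitting Atg3, since omitting ATP abolishes both species.

Before adding detergent, pellet the liposomes at about 180,000 × g for 30 minutes. Bring pellet and supernatant to the same volume and load equal amounts. Yield is the fast pellet band divided by all Atg8 bands in both lanes. A fast supernatant band that persists without Atg3 must never be counted as product.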